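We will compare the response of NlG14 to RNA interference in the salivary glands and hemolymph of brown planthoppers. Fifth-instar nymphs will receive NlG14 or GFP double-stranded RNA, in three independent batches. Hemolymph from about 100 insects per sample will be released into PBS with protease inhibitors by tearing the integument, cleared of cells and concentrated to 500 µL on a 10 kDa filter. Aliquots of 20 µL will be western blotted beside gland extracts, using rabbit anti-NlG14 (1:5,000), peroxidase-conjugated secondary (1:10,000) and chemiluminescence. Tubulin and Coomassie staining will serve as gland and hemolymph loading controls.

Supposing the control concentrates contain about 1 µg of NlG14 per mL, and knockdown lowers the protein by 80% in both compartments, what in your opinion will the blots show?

The detail that stands out is the final volume of 500 µL. A planthopper nymph yields only a fraction of a microlitre of hemolymph, so even after concentration, the pool from 100 insects is considerably more dilute than the original fluid. Each lane receives just 4% of it, or about four insects' worth. If that put the control band near the detection limit, the knockdown band would vanish, and a partial reduction could look like complete loss from the circulation.

The stated concentration settles this. At 1 µg per mL, a 20 µL aliquot contains 20 ng of NlG14, and an 80% reduction leaves 4 ng. Chemiluminescent blots with a reasonable rabbit antibody ordinarily detect well under a nanogram, and the proposed antibody dilutions are conventional. Both amounts should therefore be comfortably visible. Any loss on the 10 kDa filter is already accounted for, since the figure refers to the finished concentrate, and both treatments are processed alike. The glands, where this salivary protein is made and stored, should also supply ample signal.

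The loading controls suit the samples. Tubulin is appropriate for gland tissue, while cell-free hemolymph is better judged by total protein. Four insects' worth should provide roughly several micrograms or more, which is enough for Coomassie staining.

I expect a clear NlG14 band in both glands and hemolymph from the GFP controls, and a much weaker but still detectable band in both after NlG14 RNA interference. With unsaturated exposures, the knockdown bands should measure roughly one fifth of their respective controls, with some scatter among the three batches. Tubulin and the Coomassie pattern should look similar between treatments. The blots should thus show a comparable reduction in the two compartments.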